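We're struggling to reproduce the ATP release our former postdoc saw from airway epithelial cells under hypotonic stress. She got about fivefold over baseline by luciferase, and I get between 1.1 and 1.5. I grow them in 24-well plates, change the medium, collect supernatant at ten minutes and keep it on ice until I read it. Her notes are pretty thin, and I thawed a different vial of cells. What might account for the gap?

Most likely your medium change is raising the baseline and your ten minute sample is missing the peak. In order, I'd check:

1. Handling. Changing medium releases ATP by itself. Rest cells for an hour in 300 µl of serum-free, HEPES-buffered saline, then gently add 150 µl of warm water containing calcium and magnesium. Give controls the same volume of saline.

2. Timing. ATP usually peaks within a few minutes, then surface enzymes destroy it. Sample at 0, 1, 2, 5 and 10 minutes from separate wells, without tilting the plate.

3. Sample loss. Ice only slows degradation, especially with serum present. Spin briefly, heat the supernatant at 95°C for two minutes and read promptly. Run standards in both buffers, because salt inhibits luciferase.

4. The cells. Passage, confluence and mycoplasma can all matter, as can whether she grew them on filters.

One plate should separate these. Compare untouched, medium-changed and gently diluted wells over that time course, and spike a few with 100 nM ATP. High medium-change controls implicate handling, while a vanishing spike means degradation.

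If the response stays small, put luciferin and luciferase directly on the cells and read live, then try a vial from her freeze. Look for her raw luminometer files too, as they may reveal her timing and whether her baseline was simply lower.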